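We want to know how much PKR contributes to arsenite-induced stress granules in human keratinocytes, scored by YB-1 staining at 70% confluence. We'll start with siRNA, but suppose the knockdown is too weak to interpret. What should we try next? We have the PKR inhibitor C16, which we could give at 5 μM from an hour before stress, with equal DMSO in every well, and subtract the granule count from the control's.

Most people would ask about the solvent, but your matched DMSO covers that. I would question the subtraction, which credits one target with everything a drug changes. If the drug also touches another process feeding the measurement, the two effects arrive as one number.

Microbiologists meet this with aminooxyacetate, which is meant to block hydrogen sulfide production but can make bacteria release more, probably because it inhibits related enzymes that consume the gas. Your second process would be granule assembly itself. Any interference there would inflate PKR's apparent share, even if the true share were zero.

There is specific reason to suspect this. In rat kidney epithelial cells, your C16 schedule leaves few or no arsenite granules, although arsenite signals mainly through another kinase, HRI, and eIF2α phosphorylation is undiminished. Like actinomycin D, C16 sends nuclear HuR and TIA-1 into the cytoplasm, where such proteins may keep released mRNA soluble.

Keratinocytes could differ, so run a pilot. Stain HuR after C16 alone and after C16 plus arsenite, divide mean nuclear by mean cytoplasmic intensity in each cell, and blot for phospho-eIF2α. If the ratio falls below the vehicle value and granules vanish while phosphorylation holds, don't assign the loss to PKR. Look for a dose and pretreatment time that inhibit PKR without moving HuR, or knock out the gene.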